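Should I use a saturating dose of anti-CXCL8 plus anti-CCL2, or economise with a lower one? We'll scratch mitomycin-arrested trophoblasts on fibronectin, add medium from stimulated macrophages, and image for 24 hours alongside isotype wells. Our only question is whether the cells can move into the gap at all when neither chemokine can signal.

Growth might be mistaken for movement, but your cells are arrested. You are also blocking signals that cells may normally rely on, which can replace a harmful surplus with a shortage. That misleads when the aim is to restore normal behaviour. Trophoblasts appear to need some CXCL8 and CCL2 but to slow in an excess, so rescue experiments call for titration in both treated and control medium.

Your cells may well slow under full blockade, but that cannot falsify your answer, because life without those signals is exactly what you are asking about. If they advance, they can move without them, however slowly. A lower dose would leave any movement open to explanation by unblocked chemokine. Use the saturating dose of both, and score advance into the gap as planned.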